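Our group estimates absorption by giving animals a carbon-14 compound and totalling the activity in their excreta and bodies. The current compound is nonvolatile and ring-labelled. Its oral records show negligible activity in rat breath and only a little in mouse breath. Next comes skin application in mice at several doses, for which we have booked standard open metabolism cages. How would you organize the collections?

Switch to sealed, flow-through chambers and collect expired air at every dose, especially the lowest. Oral results, even in mice, do not limit dermal losses as CO₂, and open cages could miss something like a quarter of the absorbed label. That estimate is weakly supported, so measure it directly.

Route outgoing air through two chilled isopropanol traps, then two chilled 1 N sodium hydroxide traps. Renew them at 4, 8, 12 and 24 hours, then daily until termination. Count exhaled label as absorbed, alongside excreta, cage rinse and the body excluding treated skin.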